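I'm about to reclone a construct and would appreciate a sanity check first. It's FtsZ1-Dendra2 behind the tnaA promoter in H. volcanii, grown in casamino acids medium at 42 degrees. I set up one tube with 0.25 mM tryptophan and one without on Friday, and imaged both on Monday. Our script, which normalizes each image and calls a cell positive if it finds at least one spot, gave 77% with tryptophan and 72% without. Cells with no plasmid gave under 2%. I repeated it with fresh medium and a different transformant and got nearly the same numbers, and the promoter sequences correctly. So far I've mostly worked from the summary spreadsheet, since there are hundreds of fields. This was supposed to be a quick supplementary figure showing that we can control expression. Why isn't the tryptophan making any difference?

The tryptophan is probably working, so don't reclone yet. By Monday your cultures were likely stationary, when the promoter leaks and stable FtsZ1-Dendra2 accumulates. Uninduced cells then tend to hold several dim spots, and induced cells one roughly ten times brighter. Normalizing each image and asking for "at least one spot" scores both alike.

- Open five raw fields per condition with identical display limits. Provided exposures matched, compare background-subtracted mean fluorescence per cell. If induced cells are brighter, that's your figure, though their big foci are probably aggregates.
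- For a cleaner baseline, or if they look alike, keep cultures below OD600 0.5 for 12 to 18 hours without tryptophan, which should clear the dim spots but may leave faint rings. Then split into 0, 0.1, 0.25, 1 and 2 mM. Image after about six hours, alongside no-plasmid cells.

If that series is flat, check that your casamino acids are acid hydrolysed, since enzymatic digests retain tryptophan, and confirm by western blot.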